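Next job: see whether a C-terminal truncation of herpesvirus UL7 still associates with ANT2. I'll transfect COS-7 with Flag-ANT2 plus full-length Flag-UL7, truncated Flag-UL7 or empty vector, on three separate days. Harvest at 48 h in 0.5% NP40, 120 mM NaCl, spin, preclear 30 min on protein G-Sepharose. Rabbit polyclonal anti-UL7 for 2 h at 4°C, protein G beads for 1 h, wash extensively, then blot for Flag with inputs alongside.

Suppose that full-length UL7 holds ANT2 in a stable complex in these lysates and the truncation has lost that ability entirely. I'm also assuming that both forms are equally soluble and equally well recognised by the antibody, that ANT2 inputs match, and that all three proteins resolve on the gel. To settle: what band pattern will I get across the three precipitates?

The precipitating antibody recognises UL7, while the blot detects Flag on all three proteins. Each UL7 form therefore reports its own recovery, and ANT2 should appear only if something carries it onto the beads. The shared tag does not bridge the proteins, because anti-Flag is used only for detection.

ANT2 is a hydrophobic membrane protein, so overexpressed material could stick to the beads or antibody. To obscure the result, that background would have to approach the amount recovered in a stable UL7 complex. After detergent extraction, centrifugation, preclearing and extensive washing, this is unlikely. The empty-vector sample also contains the same ANT2, antibody and beads, so it displays that background directly.

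Rabbit immunoglobulin chains could add bands near 50 and 25 kDa, the latter possibly close to truncated UL7. With a mouse anti-Flag and a cross-adsorbed secondary, they should be weak, and their presence in all three lanes would identify them.

The full-length precipitate should show two specific bands, Flag-UL7 and Flag-ANT2, both roughly in the low-to-mid 30 kDa range. The truncation precipitate should show only the faster-running truncated UL7, at comparable intensity to full-length UL7. The empty-vector precipitate should show neither protein. Any trace of ANT2 should be similarly faint in the last two lanes, while all three inputs show equal ANT2.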